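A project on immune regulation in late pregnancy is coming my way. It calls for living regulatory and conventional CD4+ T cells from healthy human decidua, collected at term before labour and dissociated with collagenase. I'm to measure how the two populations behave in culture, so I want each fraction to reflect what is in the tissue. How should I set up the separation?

Above all, I must measure what my gate leaves behind. Some Tregs in these digests express CD127, so blood's CD25-high CD127-low gate loses any over the line, and findings differ by lab. I'll label a test sample for CD4, CD25, CD26 and CD127, then for FOXP3 and Helios after fixation. At equal CD25 cutoffs, I'll score the CD127-low and CD26-low gates on how pure they are for double-positive cells and what share of all such CD4+ cells they recover. Unless that argues otherwise, I'll sort CD25-high CD26-low Tregs and CD25-low/intermediate conventional cells.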